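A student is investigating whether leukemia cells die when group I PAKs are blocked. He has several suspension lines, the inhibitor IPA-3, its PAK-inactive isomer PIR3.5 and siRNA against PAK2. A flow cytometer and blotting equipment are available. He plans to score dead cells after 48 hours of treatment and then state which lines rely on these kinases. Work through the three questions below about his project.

Most people would begin by taking death under PIR3.5 as the nonspecific share of death under IPA-3.

**Question 1. What must he establish before making that comparison?**

He must find out whether each line tolerates the isomer, and this matters more than anything else. PIR3.5 is mild in many lines but can nearly wipe out HL-60 at 20 μM while most IPA-3-treated cells survive. Evidence for this is limited and offers no explanation, so he should run vehicle and both compounds at 5, 10 and 20 μM in each line, with his planned density and timing.

If the isomer behaves like vehicle, shared redox toxicity becomes less likely, though specificity remains unproven. If it kills many cells, he reports this without subtracting it. Such a failure tells him nothing about how IPA-3 kills, and he must rely on an unrelated PAK inhibitor and genetic depletion.

**Question 2. If one line survives IPA-3, is it independent of PAK?**

It may simply contain less drug. Accumulation differs between lines and can increase at low density. He should seed equally, treat for one hour and measure the compound's fluorescence in unstained cells by cytometry (405 nm excitation, 450 nm emission). He then calculates:

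Relative concentration = (treated mean fluorescence − untreated mean fluorescence) / cell diameter³.

Propidium iodide is a suitable death stain because it stays out of that channel.

**Question 3. What would justify attributing death to PAK?**

First he needs two-hour blots of phospho-PAK2 Ser141 and phospho-cofilin Ser3, each beside its total protein. Later samples are confounded by loss of PAK from dying cells, and phospho-stathmin Ser16 should not be expected to respond. Dephosphorylation and killing should share a dose range, often with midpoints from 5 to above 20 μM.

That match is only suggestive. A separate perturbation must reduce activity about as far and reproduce the death. His siRNA must therefore be assessed by phospho-PAK, because removing most PAK2 can spare most of its active form. Survival after such a knockdown does not exclude dependence.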